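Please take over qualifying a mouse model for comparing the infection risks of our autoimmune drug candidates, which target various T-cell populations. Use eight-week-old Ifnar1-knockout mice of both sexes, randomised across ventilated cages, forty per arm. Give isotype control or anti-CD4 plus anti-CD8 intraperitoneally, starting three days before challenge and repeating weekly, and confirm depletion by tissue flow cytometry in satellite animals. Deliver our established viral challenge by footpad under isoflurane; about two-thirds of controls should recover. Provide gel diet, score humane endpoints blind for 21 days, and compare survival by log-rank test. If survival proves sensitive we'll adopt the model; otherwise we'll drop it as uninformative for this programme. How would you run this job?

Before we let survival decide this model's future, we should trace what each step does to an infected Ifnar1-knockout mouse. Isoflurane can alter immune responses, but exposure is brief and shared. Gel diet may rescue dehydrated animals, but both arms receive it, and roughly two-thirds recovery leaves room to detect harm. Repeated antibody injections can engage Fc receptors and irritate the peritoneum, which the isotype reasonably controls. Depleting antibodies can also mask CD4 and CD8 during staining, although routine use of non-competing clones handles that in the satellites.

The knockout itself might make disease too rapid for T cells to matter. However, most controls recover, so there is probably time for adaptive immunity to contribute, and forty per arm should reveal a large effect.

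The harder issue is what else the antibody combination removes. Along with antiviral protection, we lose T-cell-mediated tissue damage and regulatory T cells. Without type I interferon signalling, virus can spread widely, and CD8 cells attacking infected tissue may themselves drive paralysis or other humane endpoints. Meanwhile, CD4 cells may protect by helping antibody production. Removing CD4 cells alone could therefore worsen survival, removing CD8 cells alone could improve it, and removing both could leave it nearly unchanged, although labs have reported mixed results on such cancellation. We do not know that this virus behaves that way, but neither flow cytometry nor the log-rank test would distinguish cancellation from irrelevance. Since our candidates target different populations, we could discard a model that would have exposed their risks.

I would run the study with one change: add CD4-only and CD8-only depletion arms alongside the combined and isotype arms, and judge the model on all three comparisons. We should drop it only if none shows a meaningful survival effect. I am unsure whether cancellation will occur, but fairly confident that combined depletion alone is too risky a basis for rejection.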